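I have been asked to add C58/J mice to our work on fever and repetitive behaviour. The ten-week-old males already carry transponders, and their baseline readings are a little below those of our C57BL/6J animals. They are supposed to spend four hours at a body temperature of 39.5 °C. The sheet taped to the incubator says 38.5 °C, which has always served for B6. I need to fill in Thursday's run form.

The number on that sheet belongs to a different strain. A warmed mouse levels off some distance above the surrounding air, and that distance is about 1 °C for B6 but about 6 °C for C58/J at our target. Subtracting 6 from 39.5 gives me 33.5 °C for the form. Copying the sheet would send these animals past 40 °C.

Their low baseline tempts me to think they have room to spare, but resting readings do not predict the response to heat. Their constant activity might explain the overshoot, though that is untested.

Thursday should therefore be a pilot with three mice. I will begin at 33.5 °C and scan every five minutes until they settle, then at least every twenty. Only a plateau below target justifies adding half a degree. If the warmest nears 40 °C, I will turn the incubator down, and I will ask our vet to approve removal and cooling at 40.5 °C or any distress.

The starting figure rests on limited evidence, so I will adopt it only after each mouse stays between 39 and 40 °C for the whole session.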